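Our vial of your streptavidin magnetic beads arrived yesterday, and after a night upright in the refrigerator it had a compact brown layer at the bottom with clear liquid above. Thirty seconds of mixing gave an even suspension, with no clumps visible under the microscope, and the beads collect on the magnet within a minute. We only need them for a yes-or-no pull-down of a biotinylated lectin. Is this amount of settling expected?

Yes, that is entirely normal. Magnetic beads are much denser than their storage buffer, so they commonly settle into a compact brown layer overnight. Easy resuspension, no clumps and prompt collection on the magnet are just what you want to see, so go ahead with the pull-down.

1. Mix the vial immediately before pipetting, since settling starts again quickly. About 25 to 50 µL per sample is a typical starting amount.
2. Wash the beads two or three times in binding buffer, such as Tris-buffered saline with 0.05% Tween 20.
3. Add the biotinylated lectin and rotate for about 30 minutes at room temperature or an hour at 4 °C. If you labeled it yourself, remove free biotin first, because it competes for the streptavidin.
4. Collect the beads, save the supernatant and wash three times.
5. For a gel or blot, elute in SDS sample buffer at 95 °C for five minutes, and run the input, unbound and eluted fractions together.

Include a tube of beads without lectin, since heating can release streptavidin subunits at roughly 13 to 15 kDa that could be mistaken for a small lectin. If the lectin also needs to capture a glycoprotein, supply any calcium or manganese it requires and leave out EDTA. Keep the remaining beads upright in the refrigerator, and don't let them freeze or dry out.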